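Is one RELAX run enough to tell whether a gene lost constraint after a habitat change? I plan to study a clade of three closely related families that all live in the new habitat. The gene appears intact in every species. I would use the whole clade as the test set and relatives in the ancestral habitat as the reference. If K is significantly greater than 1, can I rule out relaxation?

Labelling the whole clade is standard, but it forces three families to share one K. You can get significant intensification overall while one family is significantly relaxed, with its own K below 1. Pinniped SCNN1D behaves this way, with true seals relaxed and eared seals intensified. My own hunch is that those two families rely on the gene differently.

Your families may turn out to agree, but neither intact sequences nor a common habitat guarantees it. Commit to the three families as test groups before running anything. On the same alignment, test each against your ancestral-habitat reference, making sure the remaining two stay out of that reference. Correct for multiple comparisons and see whether any family moves significantly against the pooled direction. Keep your check for inactivating mutations beside the results, remembering that a relaxed gene can still be functional.

If the directions match, quote the pooled K. If there are significant shifts both ways, give each family's result and make no claim for the clade as a whole.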